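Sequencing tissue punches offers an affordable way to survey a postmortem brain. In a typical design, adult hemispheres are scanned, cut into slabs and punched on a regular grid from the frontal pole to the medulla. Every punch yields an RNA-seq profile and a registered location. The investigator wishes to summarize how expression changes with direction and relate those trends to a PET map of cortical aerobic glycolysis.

An analysis of cortical punches alone may understate how closely glycolysis follows expression. Cortex varies comparatively little, and contrasts with other structures help reveal the axes running through it. Normalize all structures together, then fit partial least squares between expression and standardized (|x|, y, z) using every punch. Select cortex only when mapping the resulting scores, usually three, to the surface, and regress glycolysis on them jointly. Support for this advantage is narrow and is not established for PCA, so bootstrap the R² difference against a cortex-only fit.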